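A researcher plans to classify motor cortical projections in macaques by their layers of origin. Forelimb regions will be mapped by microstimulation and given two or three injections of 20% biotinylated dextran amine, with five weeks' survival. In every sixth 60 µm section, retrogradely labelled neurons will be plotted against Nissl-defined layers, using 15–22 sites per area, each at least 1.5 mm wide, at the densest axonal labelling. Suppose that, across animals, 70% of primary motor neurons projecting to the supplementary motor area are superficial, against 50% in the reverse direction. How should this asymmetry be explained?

The asymmetry suggests that the projection from primary motor cortex to the supplementary motor area is more feedforward-like, while the return projection is more lateral or feedback-like. By this anatomical criterion, the supplementary motor area sits somewhat higher in the motor hierarchy.

Ascending cortical projections tend to arise mainly from layers II and III, whereas descending projections draw more heavily on layers V and VI. A 70% superficial share is a clear bias towards the ascending pattern. A 50% share is bilaminar, so the return pathway should not be described as strongly deep-layer feedback. Here, ascending refers to laminar pattern and need not follow the direction of motor commands.

Could counting at the densest axonal labelling have created the difference? To do so, it would have to miss many neurons with a different laminar distribution, and affect the two directions unequally. These areas are reciprocally connected, so dense terminals and retrogradely labelled cells largely occupy the same territory. Moreover, 15–22 sites, each at least 1.5 mm wide, sample that territory broadly, and the same rule applies in both directions. Omitting sparse fringes might shift both percentages slightly, but is unlikely to produce a 20-point gap.

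The result is therefore best read as a real, graded difference in laminar origin, consistent with primary motor cortex sending information about ongoing movement upwards and receiving planning and sequencing influences in return.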